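Dear student,

Plant virologists count the viral genomes that start replicating in a cell by supplying red and green versions and scoring cells that show both. Assuming equal shares is tempting, but the colours can contribute unequally, for unknown reasons. Two-colour cells then become scarce, and the calculation reports too few founders unless the share is estimated too.

What travels beyond virology is that an untested assumption passes its error to whatever you do estimate. Now to your plan.

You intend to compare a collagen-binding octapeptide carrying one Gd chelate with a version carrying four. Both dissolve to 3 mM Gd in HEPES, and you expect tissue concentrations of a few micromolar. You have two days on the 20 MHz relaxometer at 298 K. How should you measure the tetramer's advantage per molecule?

A slope for each probe would assume constant relaxivity, just as the virologists assumed equal shares, and your ratio would inherit any error as their founder count does. The direction comes from chemistry: a single-chelate peptide can double its r1 between 0.02 and 2 mM, apparently by self-associating. A straight-looking series could then flatter the monomer and understate the tetramer's advantage.

The virologists need one extra parameter, whereas you may need a whole curve. Measure both probes at about eight concentrations from 0.02 to 2.5 mM, using Gd-assayed stocks and repeating the blank and weakest samples. Calculate r1 = [1/T1 − 1/T1(buffer)]/c for every tube, and quote one value only where it is constant. If it climbs, take the dilute plateau, or failing that the lowest reliable value as a probable upper bound. Multiply the tetramer's value by four, and compare at that dilute end, stating the concentration.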